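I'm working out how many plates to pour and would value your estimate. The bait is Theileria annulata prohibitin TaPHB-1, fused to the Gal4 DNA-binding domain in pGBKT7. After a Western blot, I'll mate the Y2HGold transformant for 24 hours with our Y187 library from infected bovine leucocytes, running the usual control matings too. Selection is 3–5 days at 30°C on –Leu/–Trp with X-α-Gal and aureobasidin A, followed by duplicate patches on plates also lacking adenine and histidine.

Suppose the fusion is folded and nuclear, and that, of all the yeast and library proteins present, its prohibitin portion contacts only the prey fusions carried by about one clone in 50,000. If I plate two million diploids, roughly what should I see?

I notice there's no bait-only test, which makes me think of autoactivation, since a self-activating bait would turn nearly every diploid blue and resistant. But to do that, the prohibitin would have to recruit yeast transcription machinery, and you've specified that it contacts only those rare preys. The Gal4 DNA-binding domain doesn't activate appreciably by itself, so the reporters should stay off in the other diploids.

That leaves two million divided by 50,000, or about 40 blue, aureobasidin-resistant colonies. Sampling alone gives a range of roughly 30 to 50, and you may recover somewhat fewer if some interactions are weak. Most should grow and stay blue when patched without adenine and histidine, and several may carry the same prey.

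The plate count depends on total cell load, because unmated cells will greatly outnumber diploids. I'd pour roughly fifty 150 mm plates for about 10 ml of suspension at 200 µl each, expecting around one positive per plate and many blanks. Add a few –Leu/–Trp dilution plates to count diploids and two to four stringent plates for patches.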